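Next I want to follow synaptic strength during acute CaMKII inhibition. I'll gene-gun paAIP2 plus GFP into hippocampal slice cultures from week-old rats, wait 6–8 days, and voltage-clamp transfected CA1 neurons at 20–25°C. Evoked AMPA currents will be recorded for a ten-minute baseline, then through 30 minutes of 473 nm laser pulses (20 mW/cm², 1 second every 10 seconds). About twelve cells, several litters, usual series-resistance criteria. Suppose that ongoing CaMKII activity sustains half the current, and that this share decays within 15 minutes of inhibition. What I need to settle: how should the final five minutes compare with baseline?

If this gave me a flat trace despite good series resistance, I'd suspect that CaMKII had been inhibited before the baseline. The blue light used to find GFP cells also activates paAIP2. However, the construct switches off within roughly a minute or so in darkness, and the synaptic share takes up to 15 minutes to decay. Losing most of it would require many minutes of illumination, so a brief search should cost little. Dark-state leak over a week could do something similar, but the caged peptide is a much weaker inhibitor, making substantial occlusion unlikely.

Could the pulses be too sparse? The nine-second gaps are short compared with the light-activated state's lifetime, especially at room temperature, so inhibition should be nearly continuous. This intensity should be adequate in a thin culture, and an average of 2 mW/cm² is unlikely to cause appreciable heating or damage.

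I therefore expect the final five minutes to average about 50% of baseline. The current should fall over roughly the first 15 minutes of illumination and then plateau, well before the measurement at 25 to 30 minutes. I'd keep the GFP search brief and dim, and shield the slices from blue light until the baseline is complete.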